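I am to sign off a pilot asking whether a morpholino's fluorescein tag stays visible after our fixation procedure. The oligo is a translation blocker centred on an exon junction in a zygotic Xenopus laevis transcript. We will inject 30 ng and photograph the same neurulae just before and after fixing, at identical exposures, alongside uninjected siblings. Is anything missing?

Fixative can raise autofluorescence, but the uninjected siblings will show how much to subtract. The split target catches my eye, because a reagent designed for a mature molecule may catch its precursor too, and probably hamper processing. With only a dozen bases paired, a junction morpholino can cause intron retention, much as one within an internal exon can cause skipping. This gene will be transcribed, so retention could well occur. A claim about how the oligo lowers protein would call for RT-PCR.

To mislead me, however, splicing would have to affect what I am comparing. I am measuring a dye attached to the injected oligo, and each embryo is its own control. Whatever has happened to its RNA is common to both photographs. I will approve the pilot unchanged, and compare background-subtracted fluorescence before and after fixation.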